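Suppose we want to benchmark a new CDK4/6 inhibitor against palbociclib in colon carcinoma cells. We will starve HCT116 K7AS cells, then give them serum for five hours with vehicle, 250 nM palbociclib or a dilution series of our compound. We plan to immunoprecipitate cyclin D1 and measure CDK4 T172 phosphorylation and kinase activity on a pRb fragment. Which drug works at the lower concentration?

On those beads, your reference drug will look like a failure. Palbociclib leaves T172 phosphorylation and kinase activity standing in cyclin D1 pull-downs, while both fall in p21 pull-downs. That split is reproducible, although the blots haven't been quantified, and we don't know whether your compound shares it. So pull down both proteins and report each separately. Also blot lysate for pRb phospho-T826. Its fall at this palbociclib dose is only anecdotal, so confirm that serum raises it and palbociclib lowers it. Then rank the drugs by the dose that lowers that signal.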